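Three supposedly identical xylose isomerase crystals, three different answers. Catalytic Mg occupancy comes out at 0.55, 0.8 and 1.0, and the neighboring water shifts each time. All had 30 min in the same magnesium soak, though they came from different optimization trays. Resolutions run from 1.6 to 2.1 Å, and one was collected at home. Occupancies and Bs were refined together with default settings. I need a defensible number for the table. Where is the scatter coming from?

Most of the scatter probably comes from the refinement. Mg has only ten electrons, its occupancy and B factor are strongly correlated at these resolutions, and a water replacing it scatters almost as well. I wouldn't report the average of those three.

1. Test the refinement first. Cut all three datasets to 2.1 Å and use the same starting model, free set and protocol. Fix the Mg B near that of its ligand atoms and refine occupancy from several starting values. If the answers converge to within about 0.1, you've found the problem.

2. Check for heavier metals. Xylose isomerase often carries Mn or Co from purification, and just 20% Mn adds the equivalent of nearly half a Mg. Calculate anomalous maps, especially for the home dataset if it used copper radiation. A clear peak means something besides Mg is there. The fix is EDTA treatment and dialysis before adding Mg back.

3. Compare the trays. Lower pH, citrate or other carryover can weaken binding, while sugars and polyols, including glycerol, can bind the active site and shift the metal. Wash and soak crystals in a large volume of one solution, with the same Mg concentration in the cryo.

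4. Look for a split site. This catalytic metal is known to occupy alternative positions, so a single atom can refine low while its water appears to move. Inspect an omit map from your best dataset and model two positions if supported. Comparing early and late frames will show whether dose contributes.

The water shift could simply reflect an average of bound and empty states, so check whether its distance lengthens from about 2.1 Å as occupancy falls.

For the table, report each crystal's occupancy to one decimal place, with metal and ligand B factors and the method. If full occupancy gives matching Bs and a flat difference map, fix it at 1.0 and say so. If differences persist, collect three crystals from one tray on one beamline.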